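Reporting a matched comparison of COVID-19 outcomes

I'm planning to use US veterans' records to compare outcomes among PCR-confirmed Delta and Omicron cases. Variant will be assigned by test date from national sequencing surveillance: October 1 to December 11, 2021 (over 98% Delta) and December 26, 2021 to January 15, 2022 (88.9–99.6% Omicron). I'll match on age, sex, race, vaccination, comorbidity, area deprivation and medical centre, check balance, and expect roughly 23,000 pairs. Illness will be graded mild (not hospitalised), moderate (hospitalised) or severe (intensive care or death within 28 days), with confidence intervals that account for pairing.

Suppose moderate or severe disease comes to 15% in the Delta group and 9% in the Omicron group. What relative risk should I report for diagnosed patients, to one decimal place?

Let's follow a patient from infection to our final ratio. First they need a recorded PCR test. Untested and home-tested infections drop out here, which would matter for risk per infection, but our question concerns diagnosed patients.

Next the date gives them a variant label, so some Delta cases land in the Omicron group. How far could that move us? Suppose 11% were Delta throughout, the worst weekly figure, with a 15% risk. The true Omicron risk would be (9 − 0.11 × 15)/0.89, or about 8.3%, giving a ratio of about 0.55. Contamination across the whole window is probably nearer 5% or less, giving roughly 0.58. The under 2% of other variants in the Delta window matters even less. We would slightly understate the difference without changing the answer.

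Then matching leaves some patients behind, so our estimate describes those matched. Finally, each patient receives a grade. Admissions for other reasons with an incidental positive test count as moderate, probably more often with Omicron. That would tend to understate its mildness, but the outcome remains valid as hospitalisation or death among diagnosed patients.

We divide 9% by 15% and report a relative risk of 0.6 for moderate or severe disease with Omicron versus Delta, about 40% lower risk or six percentage points. With 23,000 pairs, the 95% interval should be roughly 0.57 to 0.63, to be replaced by our paired calculation.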